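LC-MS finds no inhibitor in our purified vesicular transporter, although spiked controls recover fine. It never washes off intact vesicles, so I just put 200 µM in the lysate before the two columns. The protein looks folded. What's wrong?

Most likely the inhibitor came off during purification or never bound in the lysate. Staying on intact vesicles doesn't prove a slow off-rate in detergent, and a compound can partition into the membrane or become trapped in the lumen and keep rebinding. Solubilization removes that reservoir, and two columns in drug-free buffer make a very thorough wash.

I'd add it to the purified protein. Start with 100 µM for two hours on ice, solubility permitting, keeping drug in molar excess and DMSO around 1% or less. A tight inhibitor loaded this way can stay bound through a drug-free size exclusion run. This doesn't hold for every transporter or prep, so check it on the protein you already have.

After incubating a few micromolar protein, pass it through a spin desalting column and run LC-MS immediately. Include a detergent-only control and one with excess competing ligand, because micelles carry drug too. Competable signal means the site works and late dosing fills it. If there's none, try a thermal shift assay with the drug present, which can reveal binding too brief to survive desalting.

If it binds but washes off, keep it in the final buffers, or from solubilization onward if it stabilizes the protein. Start at 1 to 10 µM, aiming for at least ten times the Kd if solubility allows. For structural work, top up to 50 to 100 µM before freezing.

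If both tests are negative, there are three other possibilities:

- Detergent may have weakened the site, even though the protein looks folded. Try LMNG or GDN with cholesteryl hemisuccinate, or move into nanodiscs.
- Binding may need an energized membrane, but don't assume so. Reserpine binds VMAT far faster with a proton gradient, yet can bind purified protein without one. As a fallback, preincubate sealed vesicles with inhibitor and about 5 mM MgATP for 30 minutes at 30 to 37 °C before adding detergent, then keep inhibitor in every buffer.
- If the compound has a reactive group, it could be covalently attached. Extraction would then miss it while free spikes recover normally, so look for an adduct by intact mass or peptide mapping.

If inhibitor is in your buffers, compare the protein peak with neighbouring fractions, since detection alone no longer demonstrates binding.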